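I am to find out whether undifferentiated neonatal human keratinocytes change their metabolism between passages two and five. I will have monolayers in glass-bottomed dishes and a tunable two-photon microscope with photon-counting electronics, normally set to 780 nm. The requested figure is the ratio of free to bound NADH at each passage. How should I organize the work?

I can't simply accept the default wavelength. In these cells, mean lifetime goes from around 1 ns at 725 nm to around 1.5 ns at 810 nm, so one dish can appear to have two different metabolic states. Keratin probably contributes. Its emission overlaps NADH's, and its lifetime of about 1.5 ns lies in the bound range. Tidy residuals won't protect me, and neither will a mitochondrial mask, since the filaments overlap mitochondria in images.

My first session therefore goes to an excitation sweep.

1. I'll put both passages and a dish of dermal fibroblasts in the same buffer. Fibroblasts lack a clear rise, which makes them a useful reference.
2. I'll revisit each field at 725, 750, 780 and 810 nm, matching power and pulse width and gathering similar numbers of photons.
3. I'll finish at 725 nm to see whether the light has damaged the cells.
4. I'll fit two exponentials and plot the amplitude-weighted mean, (a₁τ₁ + a₂τ₂)/(a₁ + a₂), against wavelength. Here each a is an amplitude and each τ a lifetime.

If only the keratinocytes rise, I have detected the problem, without learning what emits. If both cell types rise, or the keratinocytes sit near 1.5 ns throughout, I can't tell and will assume interference. If they stay short and level, a constant contribution is still possible, but I'll use the normal analysis at 725–750 nm.

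For affected cultures, I'll try a single wavelength within 720–750 nm, below the onset at both passages, and detect near 470 nm. Short excitation limits keratin's influence in roughly equimolar solution with free NADH, but better metabolic estimates in cells remain to be demonstrated.

Could I subtract a keratin knockdown? No. Silencing keratin 5 or 14 shortens lifetime even at short wavelengths, and either lost fluorescence or altered metabolism could explain that.

I'll label the axis "apparent free-to-bound ratio" and claim a passage effect on metabolism only if oxygen consumption in sister dishes supports it.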